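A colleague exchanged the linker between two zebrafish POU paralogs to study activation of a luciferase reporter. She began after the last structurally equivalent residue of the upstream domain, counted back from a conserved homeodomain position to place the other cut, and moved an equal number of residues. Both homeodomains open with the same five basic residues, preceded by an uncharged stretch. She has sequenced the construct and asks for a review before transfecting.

Her design is sound. Counting back causes trouble when a charged motif beside the linker is longer in one parent, because part of that motif can be transferred as though it were linker. Here both clusters consist of the same five residues and have a clear starting point. Counting therefore reaches the same boundary as aligning the clusters whole, and the chimera keeps the recipient's cluster unchanged.

No additional junction variants are needed. She should transfect as planned, compare reporter activity with wild type at matched expression, and read a reproducible difference as an effect of the exchanged linker.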